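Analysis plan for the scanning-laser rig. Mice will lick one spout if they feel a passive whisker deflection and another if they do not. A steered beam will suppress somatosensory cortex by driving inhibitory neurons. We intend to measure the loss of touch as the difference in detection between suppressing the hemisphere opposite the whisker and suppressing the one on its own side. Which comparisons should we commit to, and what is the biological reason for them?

Each lick comes from sensory evidence passed through a decision. Contralateral silencing tilts that decision toward "no" and ipsilateral silencing toward "yes", so their difference overstates the loss. Silencing both hemispheres largely cancels the tilt. Its cause is unsettled: the superior colliculi may become unbalanced, or mice may compare their two cortices.

Because labs' results differ, we will test each side against interleaved laser-off trials, including trials without a deflection. If ipsilateral suppression moves reports, we will drop it as a control, suppress both sides together and check for cancellation.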